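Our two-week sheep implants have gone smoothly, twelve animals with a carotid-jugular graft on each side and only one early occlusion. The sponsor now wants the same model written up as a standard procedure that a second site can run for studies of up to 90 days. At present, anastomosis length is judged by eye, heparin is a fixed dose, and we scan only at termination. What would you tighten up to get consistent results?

I'd tighten all three, starting with the anastomosis, because its geometry affects the venous hyperplasia that two-week studies largely miss.

1. Measure and mark the arteriotomy and venotomy, for example 8 and 12 mm for a 6 mm graft, ideally matching your successful explants. Cut bevels against a template, fix graft length and suture, and photograph each anastomosis beside a ruler.
2. Give heparin by weight, starting around 150 IU/kg. Check activated clotting time after five minutes and every 30 minutes, topping up to maintain at least twice baseline. Use the same analyzer model and antiplatelet regimen at both sites.
3. Record flow and blood pressure before closure, with a revision threshold drawn from your successful grafts.
4. Scan grafts and both jugulars at days 1 and 7, then weekly, standardizing head position and keeping the Doppler angle at 60 degrees or less. Check thrill daily, and rescan if it changes.
5. Define animal weight range, patency, exclusions, humane endpoints and pressure fixation. Include heart failure monitoring, since two shunts impose a substantial load over 90 days.
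6. Consider one graft per animal for longer studies. In goats, both grafted jugulars can narrow within about four weeks, causing brain edema. If you keep two, randomize treatments by side, and analyze grafts as paired within animals. Require prompt veterinary review for bilateral narrowing, and treat head swelling or neurological signs as emergencies.

Have the second surgeon watch two cases, then run three or four pilot sheep to 90 days before freezing the procedure. Brain edema is inconsistent even in goats, and sheep may drain differently, so check the pilots neurologically and examine their brains. Warn the sponsor to expect lower patency than at two weeks.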